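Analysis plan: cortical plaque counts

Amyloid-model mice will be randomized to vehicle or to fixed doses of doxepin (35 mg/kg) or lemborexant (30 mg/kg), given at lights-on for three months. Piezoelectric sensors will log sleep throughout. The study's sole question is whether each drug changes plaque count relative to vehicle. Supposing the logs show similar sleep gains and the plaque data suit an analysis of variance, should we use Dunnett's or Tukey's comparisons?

Dunnett's procedure fits, because both planned comparisons share one control. Tukey's would spend power on an unneeded comparison.

Piezo scoring can exaggerate sleep more under high-dose doxepin than under lemborexant. EEG/EMG confirmation would therefore be necessary if we were using equal readings to rule out duration as the reason the drugs differ. Our question concerns only plaques relative to vehicle, and sleep scores enter neither dosing nor testing.

We will describe the logs as piezo-estimated sleep and proceed without implants, reporting each drug's plaque effect with its Dunnett-adjusted confidence interval.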